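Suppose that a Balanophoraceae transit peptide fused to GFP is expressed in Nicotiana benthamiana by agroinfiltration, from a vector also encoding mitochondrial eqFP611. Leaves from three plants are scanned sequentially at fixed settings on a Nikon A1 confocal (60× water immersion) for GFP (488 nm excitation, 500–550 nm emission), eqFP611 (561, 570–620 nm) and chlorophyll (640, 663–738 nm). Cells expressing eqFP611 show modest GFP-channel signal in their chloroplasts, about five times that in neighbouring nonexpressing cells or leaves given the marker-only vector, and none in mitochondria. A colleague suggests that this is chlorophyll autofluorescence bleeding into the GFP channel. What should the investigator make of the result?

Chlorophyll absorbs 488 nm light, but emits almost entirely above 650 nm, far from the 500–550 nm window used for GFP. Sequential scanning also keeps fluorescence excited by the other lasers out of the GFP image. Chloroplasts can have a faint green background of their own, but it is present whether or not a cell makes GFP.

For autofluorescence to explain this result, it would have to rise fivefold specifically in cells carrying the fusion. Neighbouring nonexpressing cells show the background in the same leaf at the same settings, while the marker-only leaves show that neither infiltration nor eqFP611 expression raises it. Background therefore accounts for only about a fifth of the observed signal, and the colleague's explanation does not fit.

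The investigator should conclude that the transit peptide directs GFP to chloroplasts in N. benthamiana, with no detectable mitochondrial targeting. The signal is modest, but it is well above both controls and supports a functional plastid-targeting sequence.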